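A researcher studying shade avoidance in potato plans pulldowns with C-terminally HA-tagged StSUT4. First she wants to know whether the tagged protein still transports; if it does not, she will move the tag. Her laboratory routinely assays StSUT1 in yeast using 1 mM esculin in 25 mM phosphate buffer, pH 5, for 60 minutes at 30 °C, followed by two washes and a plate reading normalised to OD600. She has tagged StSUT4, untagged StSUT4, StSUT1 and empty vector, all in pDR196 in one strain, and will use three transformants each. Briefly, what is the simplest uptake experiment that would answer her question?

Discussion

The experiment must compare tagged with untagged StSUT4, so it can work only if the untagged protein gives a signal clearly above empty vector. A bright StSUT1 control would not establish that.

The first consideration is the substrate. Esculin is a coumarin glucoside that stands in for sucrose because StSUT1 and its close relatives accept a broad range of glucosides. StSUT4 belongs to a different clade, whose members can be more selective, and esculin transport cannot be assumed. Both StSUT4 constructs could therefore read as background even with a harmless tag, leaving her tempted to move it unnecessarily. Labelled sucrose removes this ambiguity.

The second is sensitivity. SUT4 proteins have low affinity, and some of the protein may remain in internal membranes in yeast. However, the strong promoter in pDR196 should put enough at the surface for uptake to be measurable with millimolar sucrose in acidic buffer, which favours proton symport. The third is clonal variation in plasmid copy number, which three transformants adequately cover for a yes-or-no decision. The fourth is the host, since secreted invertase would split sucrose and let label enter as hexose. That matters because the strain is unspecified.

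She should therefore run one radiolabelled sucrose uptake experiment with all four constructs, first confirming that the strain lacks invertase and retransforming into one that does lack it if necessary. Washed, glucose-energised log-phase cells receive about 5 mM carbon-14 sucrose at pH 4 and 30 °C. Samples taken at one, three and five minutes are filtered, washed ice-cold and counted, and the slopes are normalised to OD600 and corrected for empty vector.

If both StSUT4 constructs clearly exceed background at broadly similar rates, she keeps the tag. If only the untagged protein does, she moves it. If neither does, the result says nothing about the tag. Failure with esculin is a substantial risk rather than a certainty, but sucrose is much more likely to settle the matter in one attempt.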